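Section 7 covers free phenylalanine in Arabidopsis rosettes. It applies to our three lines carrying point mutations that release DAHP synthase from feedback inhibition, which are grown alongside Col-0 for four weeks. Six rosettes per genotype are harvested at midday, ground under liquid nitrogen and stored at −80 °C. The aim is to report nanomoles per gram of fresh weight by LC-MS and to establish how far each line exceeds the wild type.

**Never partition these samples with plain water.** The mutants can accumulate arogenate, about half of which then becomes phenylalanine (Phe). Readings can be up to sixfold too high, while Col-0 is barely affected. Labelled Phe standards miss this because they track only losses.

1. Extract 30–40 mg of powder on ice for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline for recovery and 10 µM ¹⁵N-arogenate to track conversion. Make the label from prephenate and ¹⁵N-aspartate using prephenate aminotransferase. It is optional for relative comparisons.
2. Pellet debris at 20,000 × g for 5 minutes at 4 °C.
3. To 175 µL of supernatant, add 75 µL of chloroform and **135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10**. This step matters most, because it holds conversion to a few percent.
4. Vortex for 5 minutes, spin again, and freeze-dry up to 250 µL of upper phase.
5. Dissolve in 100 µL of 80% methanol with 1 mM NaOH, since even mild acidity restarts conversion.
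6. Run zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid. Arogenate also converts in the spectrometer, giving a second, later peak at m/z 164.071 in negative mode. Fragmentation cannot distinguish them, so assign Phe by its standard's retention time. Use the later peak to measure arogenate.
7. Calculate f = moles of ¹⁵N-Phe at Phe's retention time ÷ moles of ¹⁵N-arogenate added, allowing for aliquots and recovery. Expect 0.05 or less. Spurious Phe is roughly f × the original arogenate pool, so large pools still matter.
8. Correct absolute arogenate using the label, because it recovers at most about half as well as norvaline.
9. For new lines, or without label, also process an aliquot with water and no NaOH. Higher Phe with lower arogenate indicates conversion. The sixfold estimate rests on limited evidence, so check your own material.

This procedure does not reliably measure phenylpyruvate, chorismate or phosphorylated intermediates.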